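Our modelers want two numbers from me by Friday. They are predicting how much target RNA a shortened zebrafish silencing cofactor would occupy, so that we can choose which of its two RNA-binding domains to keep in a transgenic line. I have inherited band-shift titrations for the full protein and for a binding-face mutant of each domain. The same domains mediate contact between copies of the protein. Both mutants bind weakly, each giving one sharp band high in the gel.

Months of fish work will rest on whether these Kd values describe comparable complexes. Those high bands bother me. A few substitutions barely alter mass, so the mutants may be multimerizing. Avidity would then flatter the remaining domain, while sequestered protein would make it look feeble. I can't tell which, so I could pick the wrong domain.

Sizing therefore comes before modeling. I'll rerun the variants beside low and high wild type, then put each mixture through gel filtration below, near and above its binding midpoint, blotting fractions for protein. Free RNA needs its own run because it can elute larger than its mass. Protein alone will show whether assembly needs RNA. Mass that grows with concentration points to multimers, and unclear cases go to light scattering.

Where stoichiometry matches wild type, the modelers get ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. Otherwise Friday's numbers are labeled apparent, with sizes attached, and the choice waits until I have measured shortened proteins verified as monomeric. Even those values will only describe behavior in vitro.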